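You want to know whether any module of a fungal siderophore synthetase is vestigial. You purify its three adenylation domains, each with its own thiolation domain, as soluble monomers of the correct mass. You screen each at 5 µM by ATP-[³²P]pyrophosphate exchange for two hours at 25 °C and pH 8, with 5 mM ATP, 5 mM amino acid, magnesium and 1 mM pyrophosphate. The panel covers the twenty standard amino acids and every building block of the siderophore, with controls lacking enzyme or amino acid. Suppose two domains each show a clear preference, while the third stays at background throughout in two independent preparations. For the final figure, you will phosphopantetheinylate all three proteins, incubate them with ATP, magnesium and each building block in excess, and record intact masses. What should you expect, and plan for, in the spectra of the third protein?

Two preparations of soluble monomer with the correct mass make truncation, aggregation or a single bad purification unlikely explanations for the silent domain, although they do not prove correct folding. The other two domains show that my reagents work. The panel includes every building block, so a missing substrate is unlikely, and two hours with 5 µM enzyme and 5 mM amino acid should reveal even fairly slow exchange.

But exchange requires more than activating an amino acid. Label reaches ATP only if the enzyme forms the adenylate, releases pyrophosphate, binds labelled pyrophosphate and runs the reaction backwards. A domain that holds its pyrophosphate tightly, or closes around the adenylate and excludes the labelled pool, could remain at background while being perfectly capable of the forward reaction. Repeating the preparation or lengthening the incubation would not necessarily expose that. My screen therefore shows a lack of exchange, and a vestigial domain is only one explanation.

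The mass experiment asks something different. Once the thiolation domain carries phosphopantetheine, the adenylate has an attached thiol to react with, and a single forward turnover leaves a covalent product. With ATP and substrate in excess, even a slow domain could load much of the protein. I would then see the holo mass, 340 daltons above the apo form, increased by the amino acid's mass minus water. If I had cast this protein as my negative control, I might dismiss as contamination the very peak that overturns my conclusion. Any building block unclaimed by the other two domains would be the leading candidate.

I cannot put the odds of loading much better than even, but I have no sound basis for expecting an empty carrier. I will plan for a substrate adduct on the third protein and leave the word vestigial out of the figure until I have its spectra. I will confirm complete conversion to the holo form, so that absent loading means something, and run matched incubations without ATP, so that an adduct demonstrates activation.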